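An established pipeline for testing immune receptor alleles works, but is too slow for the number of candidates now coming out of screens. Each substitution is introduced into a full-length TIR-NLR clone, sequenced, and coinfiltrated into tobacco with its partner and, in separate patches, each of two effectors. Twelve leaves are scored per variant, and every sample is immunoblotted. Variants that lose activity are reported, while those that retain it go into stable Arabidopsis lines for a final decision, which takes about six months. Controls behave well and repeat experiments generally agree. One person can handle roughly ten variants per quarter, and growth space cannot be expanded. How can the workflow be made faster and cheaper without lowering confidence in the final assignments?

Stop giving every variant the full workup. A loss of activity is reported straight from tobacco, so it needs strong evidence, whereas an active variant will be judged in Arabidopsis anyway. I would screen everything with one effector on four leaves from separate plants, with wild-type and inactive controls on each leaf. Only weak, inconsistent or dead variants get twelve leaves across independent experiments, both effectors and an immunoblot. Freeze discs from every variant before tissue collapse, usually at 24 to 36 hours, so that blots need no new plants.

Test TIR-domain substitutions in the isolated domain too, provided a wild-type fragment triggers death alone (residues 1 to 250 for RPS4). This can expose in three days defects that the overexpressed pair hides with either effector. Report reproducibly reduced death with normal accumulation as a TIR signaling defect. The fragment might flag changes the plant tolerates, so include a neutral variant and confirm fragment-only failures genetically, by crosses if you have the mutant lines. Variants active in every applicable assay go straight to transformation.

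Check these shortcuts against your existing records first. Rescore old variants using four leaves and one effector, and count how many final assignments would change. If the second effector never altered a decision, drop it from confirmation too. If it did, keep it for the affected domains, or throughout if specificity is part of your claim. Six to eight patches per leaf will let several variants share controls, provided you rotate positions.

Cloning is probably the next biggest labor cost. Make a Golden Gate backbone with swappable domains, order mutant fragments in batches, and verify by whole-plasmid sequencing. Site-directed mutagenesis of a small module is cheaper if money is tighter than time.

Keep the stable lines, because overexpression in tobacco can hide partial defects. Use a native promoter, the receptor-null background and a fluorescent seed marker, then score 15 to 20 independent T1 plants against wild-type transformants. If the phenotype can be read on single plants, that gives an answer in three to four months, with only ambiguous cases needing T2 families. Sow plants for dipping while cloning is under way.

Run the first batch through both workflows to confirm agreement. If Arabidopsis space then becomes limiting, titrate the receptor strain in tobacco to flag weak alleles, and give priority to those with the strongest genetic evidence.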